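A metal probe buzzes in a millilitre of chilled bacteria, bursting them to give an extract that makes protein. Deliver double the ideal energy and the extract makes less, possibly because harsh disruption releases material that interferes.

Or take fly larvae, warmed to switch on a gene that starts DNA replication. At 35 °C the nuclei start nearly together. At 37 °C they straggle, probably through uneven recovery from stalled transcription. In both cases, the stronger treatment brings a cost that outweighs its benefit.

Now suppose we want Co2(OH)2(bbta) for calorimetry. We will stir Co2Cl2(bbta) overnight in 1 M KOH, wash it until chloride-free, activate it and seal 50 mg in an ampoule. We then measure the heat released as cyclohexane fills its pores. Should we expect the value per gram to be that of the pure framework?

Our probe, or our hot bath, is the strong base, and nobody has tried anything gentler. KOH can leave significant Co(OH)2 in this product, probably by wresting cobalt from the linker. That adds weight without adding pores, so the heat per gram could come out low, and we would underrate the interaction.

Use plenty of weak base instead. Give the desolvated chloride three soaks in fresh 1 M aqueous ammonia, each lasting 24 hours at room temperature, with a millilitre for every milligram. Wash for three days in water, changed daily. Experience with KOH differs among labs, so check for Co(OH)2 by diffraction, and confirm a BET area near 1470 m²/g before filling the ampoule.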